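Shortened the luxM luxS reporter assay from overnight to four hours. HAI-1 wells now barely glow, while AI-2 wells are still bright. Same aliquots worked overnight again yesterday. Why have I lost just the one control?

Most likely, four hours is too early for HAI-1 alone to switch your strain on. Yesterday's overnight result shows that the aliquots are good and the cells can respond.

The receptors all feed into LuxO, and any without their signal keep repressing light. In your HAI-1 wells, empty LuxPQ and CqsS are still doing that. Assuming cqsA is intact, an overnight culture also accumulates the third signal, CAI-1, which may tip the balance. AI-2 apparently clears the threshold without that help, and can give about a thousandfold more light than HAI-1 early on. This varies between labs and the role of CAI-1 is not certain, so check it in your strain.

I'd run one plate with vehicle, HAI-1, AI-2 and both together, plus a low AI-2 dose (try 100 to 250 nM) with and without HAI-1. Shake at 30 °C and read light and OD hourly for eight to ten hours, then again the next morning.

- If HAI-1 wells brighten late with normal growth, it is timing or density. Use the earliest read that reliably gives at least tenfold over vehicle, or try a fivefold heavier inoculum. To see whether CAI-1 contributes, give a luxM luxS cqsA mutant HAI-1 with and without a CAI-1 source.
- If HAI-1 boosts the low AI-2 wells at four hours (look for roughly double), it is being sensed but cannot overcome the repression alone. You can keep the short assay by using that pair as your control.
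- If HAI-1 wells lag in OD, the solvent may be slowing early growth. Match it across all wells and keep DMSO at or below 0.5%, or evaporate ethyl acetate before adding cells.
- If HAI-1 adds nothing early, even with AI-2 present, titrate it from 10 nM to 10 µM alongside low AI-2 and test a fresh streak of verified stock. The overnight read could be hiding a low dose or weak LuxN response.

Leave empty wells around the bright controls, since their stray light can swamp a small response. If four hours still gives too little separation, keep the overnight read for HAI-1 experiments, remembering that it may reflect HAI-1 plus CAI-1.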